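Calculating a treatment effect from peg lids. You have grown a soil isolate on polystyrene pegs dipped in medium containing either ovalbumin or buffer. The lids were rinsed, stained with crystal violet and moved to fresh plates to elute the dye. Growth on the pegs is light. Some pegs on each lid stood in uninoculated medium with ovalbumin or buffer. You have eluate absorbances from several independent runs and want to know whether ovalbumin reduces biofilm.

A quick calculation that subtracts the sterile ovalbumin pegs from the treated pegs can show inhibition where none exists. Protein may leave more stainable material on a sterile peg than on a colonised one, so the subtraction can remove signal that belongs to the biofilm. Bacteria might break the protein down or occupy the plastic, but the mechanism is unconfirmed and its frequency across materials is unknown. Check your lids as follows.

1. Confirm that all four kinds of peg shared the same incubation, rinsing, staining and elution. Average each kind within each lid.

2. Graph the four uncorrected means for every run.

3. Use the sterile buffer pegs as the blank for both sets of colonised pegs. This is the essential fix. Calculate D as treated culture minus buffer culture, and test it with one value per independent run.

4. Calculate I as sterile ovalbumin minus sterile buffer, and list it separately as interference.

5. Compare sterile ovalbumin pegs with treated culture pegs. If the sterile ones are clearly darker, their reading cannot be a component of the culture reading. Do not subtract it or replace negative results with zero. Paler sterile pegs do not establish that subtraction is safe.

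6. Give D − I to D as the range for the effect. This assumes that between none and all of the interference remains on colonised pegs, and it excludes sampling error.

7. Verify that buffer cultures stain clearly above sterile buffer pegs. Otherwise the assay has too little biofilm to reveal inhibition.

8. Describe a D close to zero as no detectable change in staining, with I alongside. Treat an increase smaller than I as a possible artefact. A clear decrease cannot be due to extra retained dye. If doubt remains, image the pegs or recover attached cells for viable counts.

Separate blanks are acceptable if I is negligible or the background has been shown to be equal with and without cells.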